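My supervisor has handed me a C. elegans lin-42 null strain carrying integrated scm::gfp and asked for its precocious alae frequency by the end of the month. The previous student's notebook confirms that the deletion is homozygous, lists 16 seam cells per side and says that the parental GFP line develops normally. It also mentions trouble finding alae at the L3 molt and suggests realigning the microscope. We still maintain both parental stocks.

Before blaming the optics, I should consider that the ridges may really be missing. With scm::gfp present, I should expect almost no early alae in a lin-42 null, even though nearly all unmarked animals make them. The notebook's checks would miss this. Seam number stays normal despite the suppression, and the GFP parent never had precocious alae to lose.

What I need most is the unmarked mutant parent, scored in the same session. That also checks whether the effect holds for our allele, since the evidence comes from just one.

I will spread about 120 eggs per strain thinly over seeded plates, because only around a quarter will keep growing and starvation would also weaken the phenotype. After confirming that vulval invagination coincides with the L3 molt, I will classify at least 20 of each by DIC as having no, partial or complete alae. Then I will run Fisher's exact tests on any alae and on complete alae.

If the strains disagree, the unmarked value goes to my supervisor as the allele's penetrance. Should we need fluorescence too, I will test elt-5::his-24::mCherry next.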